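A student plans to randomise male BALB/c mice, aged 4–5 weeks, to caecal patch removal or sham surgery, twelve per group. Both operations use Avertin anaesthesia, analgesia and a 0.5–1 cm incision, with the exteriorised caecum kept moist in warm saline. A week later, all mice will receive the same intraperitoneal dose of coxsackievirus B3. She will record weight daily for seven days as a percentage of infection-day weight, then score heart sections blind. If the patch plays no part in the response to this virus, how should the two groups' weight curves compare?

The curves should overlap within ordinary variation, with both groups losing weight at a similar time and to a similar extent as infection develops.

Lingering effects of surgery could upset this if patch removal left mice substantially sicker than sham surgery on infection day. However, both groups share the anaesthetic, incision and caecal handling, which account for most of the operative stress, and young mice normally resume growing within a few days of such a procedure. Expressing weight relative to infection day also absorbs any small difference in starting size.

With a week's recovery and a matched sham, the expectation holds, and the two groups should follow essentially the same course.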